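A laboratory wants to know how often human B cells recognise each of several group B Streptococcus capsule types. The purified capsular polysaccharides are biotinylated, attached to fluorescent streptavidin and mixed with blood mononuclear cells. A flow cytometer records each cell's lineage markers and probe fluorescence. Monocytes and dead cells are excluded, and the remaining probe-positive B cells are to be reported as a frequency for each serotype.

A hasty count would overstate specific B cells, because a probe can attach in three ways.

First, the B cell receptor can recognise the capsule, which is the signal we want. Second, a cell can bind streptavidin or a fluorochrome, which decoys and dual labelling address. Third, the capsule's terminal α2,3-linked sialic acid can apparently engage Siglec receptors. Cells of this third kind are real B cells binding the polysaccharide itself, so they pass the dump, decoy and dual-colour gates.

Since the serotypes share that sialic acid, such cells tend to bind several probes. Simply discarding them could lose specific cells that also carry Siglecs. It follows that we should **block Siglec-9 first, then require exactly one serotype's two colours**.

1. Give each serotype its own pair. With n fluorochromes there are n(n−1)/2 pairs, and one should stay empty.
2. Assemble each colour separately, adding streptavidin gradually to a 4:1 polysaccharide-to-streptavidin molar ratio. Quench with 28 µM biotin and spin out aggregates at 2,500 × g for five minutes.
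3. Apply viability dye and Fc block in PBS, then surface antibodies, each for 20 minutes on ice. Wash after each in PBS with 0.5% BSA and 2 mM EDTA.
4. Add unlabelled anti-Siglec-9 at 10 µg/mL. Timing is unsettled, so start with 15–20 minutes on ice and no wash.
5. Reserve a no-probe control. Stain the rest for 30 minutes on ice, titrating around 2.5 µg/mL, and wash.
6. Count cells with their assigned pair and no other probe colour. Report cross-reactive cells separately, and estimate the detection limit from the empty pair.

Evidence for the block is limited and gives no correction factor, so compare blocked and unblocked aliquots. Cross-reactive cells should decline while single-serotype cells persist. Also confirm that antiserum-coated beads bind only their matching probe, and that pre-incubation with unmodified polysaccharide (100 µg/mL, 30 minutes) lowers only the matching serotype, using another serotype as a control.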